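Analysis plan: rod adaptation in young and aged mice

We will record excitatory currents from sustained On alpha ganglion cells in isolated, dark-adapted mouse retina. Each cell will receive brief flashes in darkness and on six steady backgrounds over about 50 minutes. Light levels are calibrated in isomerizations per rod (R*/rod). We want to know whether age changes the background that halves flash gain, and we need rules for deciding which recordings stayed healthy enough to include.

Stability will be judged on a repeated dim background. In primate On parasol cells, a circuit nonlinearity suppresses weak responses in darkness and appears to weaken after light exposure, even with negligible bleaching. If mouse cells share this behavior, comparing early and late dark responses could admit deteriorating cells and reject healthy ones. The evidence comes from small macaque samples, so we will first check our own preparation.

1. In pilot tissue, we will seek a dim background giving repeatable responses proportional to flash strength, starting at the primate working value of 0.05 R*/rod/s. We will also compare dark gain before and after exposure. A change while reference gain holds steady would indicate history dependence.
2. Each main recording will use fresh tissue. We will verify sensitivity against a criterion set from the mouse pilot, then finish all dark measurements, at several flash strengths, before any background.
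3. The reference will follow immediately and recur after every test background. Flashes will last 10 ms and repeat each second. Reference flashes will stay fixed, while test flashes will be scaled for similar, unsaturated responses.
4. Gain will equal the response, minus that trial's preflash baseline, divided by flash strength. We will analyze trials once gain levels off, checking especially after bright backgrounds.
5. We will exclude stretches where reference gain shifts persistently beyond its trial-to-trial uncertainty.
6. We will report gain relative to the reference. Any normalization to darkness will use only the initial block, with its flash strength stated. Values slightly above one in dim light will not trigger exclusion.
7. For each cell, we will fit G = Gmax/(1 + I/I0), where I is the background and I0 halves gain. Gmax will remain free because dark gain may fall below the peak. We will then compare I0 between ages, accounting for cells from the same animal.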